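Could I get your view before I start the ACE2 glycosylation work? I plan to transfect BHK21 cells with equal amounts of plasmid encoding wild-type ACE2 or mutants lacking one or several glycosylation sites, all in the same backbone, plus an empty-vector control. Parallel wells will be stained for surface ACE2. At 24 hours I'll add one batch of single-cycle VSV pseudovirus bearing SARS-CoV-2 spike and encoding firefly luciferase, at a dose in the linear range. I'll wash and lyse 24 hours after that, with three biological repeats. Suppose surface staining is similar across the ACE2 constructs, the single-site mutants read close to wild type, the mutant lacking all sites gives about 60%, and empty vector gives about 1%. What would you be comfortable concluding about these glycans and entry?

If I imagine this giving a wrong answer with every control looking fine, my first suspect is receptor abundance. Transfection can put far more ACE2 on a cell than entry needs, so a mutant that binds spike somewhat better or worse could still read like wild type. A linear virus dose doesn't exclude that, because it says nothing about spare receptor. This could plausibly flatten modest single-site effects. But to overturn the main finding, excess receptor would have to lift an essentially nonfunctional protein to 60% of wild type, about sixty times background. That seems unlikely, particularly as spike's receptor-binding domain mainly contacts the ACE2 protein surface.

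I also wonder whether the staining could mislead, since removing glycans might change antibody binding or leave some surface protein poorly folded. A difference of a few tens of percent in functional receptor is conceivable, and could account for part of the fall to 60%. It couldn't create the entry that remains, so it limits only my explanation of the decrease.

Finally, residual VSV G from pseudovirus production could allow entry regardless of ACE2 and make every mutant look competent. Your controls can see that one, though. The same batch gives only 1% on empty-vector cells, so this route and any carried-over luciferase are far too small to matter.

I'd be comfortable concluding that none of the tested ACE2 glycans is individually required for spike-mediated entry, and that ACE2 lacking all those sites remains a functional receptor in this BHK21 pseudovirus system. Removing them all gives a modest reduction, about 40%, which could reflect either the missing glycans or the accumulated amino acid substitutions. I wouldn't claim that the glycans have no effect on affinity or on entry at native ACE2 levels. Titrating the plasmid down would address those subtler entry effects, but your main conclusion stands with the design as planned.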